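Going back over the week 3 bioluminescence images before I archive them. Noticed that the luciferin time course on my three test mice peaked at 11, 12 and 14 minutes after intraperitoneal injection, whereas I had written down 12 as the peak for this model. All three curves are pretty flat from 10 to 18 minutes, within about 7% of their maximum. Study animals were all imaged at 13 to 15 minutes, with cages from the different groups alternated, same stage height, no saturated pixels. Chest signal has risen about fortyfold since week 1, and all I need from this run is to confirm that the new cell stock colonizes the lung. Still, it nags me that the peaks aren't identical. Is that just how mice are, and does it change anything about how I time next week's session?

Yes, that's just how mice are, and it doesn't change next week's timing. Peaks at 11, 12 and 14 minutes agree well with the 12 you wrote down. Small differences in absorption from the peritoneum, body temperature and depth of anesthesia easily shift the peak by a few minutes, and on curves that flat, a little measurement noise can decide which frame comes out highest.

What matters is that you imaged on the plateau, and 13 to 15 minutes sits comfortably inside it. Timing contributes about 7% at most on those curves, against a fortyfold rise in chest signal, and alternating the cages keeps it from favoring any group. The run does what you needed and shows that the new stock colonizes the lung, so go ahead and archive it.

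Next week, use the same 13 to 15 minute window, luciferin dose, stage height and cage alternation. There's no need to repeat the time course. With the signal climbing this quickly, the setting most likely to need changing is exposure, so take a short first image or use auto exposure to avoid saturation. Values in photons per second will remain comparable across exposure times.

If a mouse ever comes up unexpectedly dim, suspect a misplaced luciferin injection and reimage it after a fresh dose, as your protocol allows. For the archive, save the three curves with the images and change your note to "plateau 10 to 18 minutes, image at 13 to 15."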